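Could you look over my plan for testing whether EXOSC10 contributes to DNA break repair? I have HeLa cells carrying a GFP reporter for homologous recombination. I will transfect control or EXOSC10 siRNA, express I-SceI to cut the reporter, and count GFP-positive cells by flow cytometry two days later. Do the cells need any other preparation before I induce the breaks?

Your plan needs no extra treatment. EXOSC10 causes trouble when you image it at laser stripes in HeLa cells, because it is so concentrated in nucleoli that the stripes are hard to see. For that job, 1 h in 40 nM actinomycin D moves it into the nucleoplasm and makes the stripes prominent. Your cytometer counts repaired reporters, so you never need to see EXOSC10 at a break, and the drug could itself alter repair. Confirm the knockdown, include a sample without I-SceI, and run the assay in drug-free cells.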